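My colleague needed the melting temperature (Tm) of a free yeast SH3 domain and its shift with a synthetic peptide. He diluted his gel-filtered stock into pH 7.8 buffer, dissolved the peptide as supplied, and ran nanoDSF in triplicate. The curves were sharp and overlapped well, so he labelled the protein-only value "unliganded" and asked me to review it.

Both stocks went into the capillaries unchecked for metal. Ordinary surface residues can capture zinc that inflates Tm, peptide can supply more, and the curves will still look excellent. His value is only "as purified". He should treat protein, peptide and buffer separately for an hour with buffer-equilibrated Chelex chelating resin at 50 mg/mL, remove it, and verify pH and concentration. Melting these beside untreated samples tests for a drop, which EDTA and metal add-back should confirm. Both the baseline and the peptide shift should come from treated samples.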